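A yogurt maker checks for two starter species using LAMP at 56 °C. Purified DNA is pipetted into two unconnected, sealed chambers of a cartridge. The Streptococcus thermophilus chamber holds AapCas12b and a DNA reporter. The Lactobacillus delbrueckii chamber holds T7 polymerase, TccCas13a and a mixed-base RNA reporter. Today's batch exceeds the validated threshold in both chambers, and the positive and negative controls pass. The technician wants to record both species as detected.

Question 1. Under what circumstances could these enzymes give two signals from just one species?

Answer. This can happen when they share a reaction. AapCas12b, once activated by its own target, can cleave the mixed-base RNA reporter meant for TccCas13a. It does not cause trouble in every laboratory, so anyone sharing a reaction should first try the Cas12b target alone. If the RNA channel responds, TccCas13a is limited to an internal control. The second species then goes to HheCas13a, once its one-pot signal is verified, with a poly(U) reporter that AapCas12b spares.

Question 2. Could that mechanism explain today's Lactobacillus signal?

Answer. It could not, because the chambers are unconnected. An enzyme must touch a reporter to cut it, and AapCas12b never meets the RNA reporter, however much Streptococcus DNA is present. Sharing a cartridge and a heater does not change that.

Question 3. What should the technician do?

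Answer. The technician should read each chamber against its own threshold and record both species as detected. The routine controls have passed, and neither a replacement enzyme nor an extra reporter screen is needed.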